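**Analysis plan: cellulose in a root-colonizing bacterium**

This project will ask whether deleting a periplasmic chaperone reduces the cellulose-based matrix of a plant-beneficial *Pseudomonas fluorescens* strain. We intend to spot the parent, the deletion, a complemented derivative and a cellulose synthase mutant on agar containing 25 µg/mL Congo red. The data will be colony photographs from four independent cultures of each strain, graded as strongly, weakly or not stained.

Color will be graded only after growth has been shown to be comparable with and without dye. In *Myxococcus xanthus*, 20–30 µg/mL Congo red inhibits the protein-sorting mutant ΔmrtX more than its parent, though other stains detect no exopolysaccharide defect. Poor growth can therefore be mistaken for missing matrix, and complementation offers no protection because it also restores dye resistance. Whether this extends to *Pseudomonas* is unsettled, but an envelope mutation gives us reason to check.

1. **Test survival.** Spot 10 µL of tenfold dilutions from each parent and mutant culture on our usual agar, with and without 25 µg/mL Congo red. Incubate at the usual temperature until colonies are countable.
2. **Compare recovery.** For each culture, divide the dilution-corrected count on dye by the count without it, and compare colony sizes. This detects sensitivity, but neither identifies its cause nor measures cellulose.
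3. **Choose the stain.** Keep Congo red if both strains are unaffected and also grow normally on the staining plates. If either is inhibited beyond replicate scatter, switch to calcofluor white, which also binds cellulose.
4. **Prepare paired plates.** Spot equal volumes of all four strains, at matched density, with and without the chosen dye. For calcofluor white, begin at 50 µg/mL, a dose borrowed from *M. xanthus* that may need adjusting.
5. **Inspect growth again.** Calcofluor white is not established as less inhibitory. If it thins or shrinks the spots, try a lower dose first, making sure that enough contrast remains to distinguish the controls.
6. **Grade the staining.** Compare the deletion with the parent and the synthase mutant, using ultraviolet light for calcofluor white. Treat grades as qualitative.

Poorly growing spots will receive no grade. We will describe normal staining as no detectable defect, and report reduced matrix polysaccharide when the deletion grows comparably, stains weakly and regains staining on complementation.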